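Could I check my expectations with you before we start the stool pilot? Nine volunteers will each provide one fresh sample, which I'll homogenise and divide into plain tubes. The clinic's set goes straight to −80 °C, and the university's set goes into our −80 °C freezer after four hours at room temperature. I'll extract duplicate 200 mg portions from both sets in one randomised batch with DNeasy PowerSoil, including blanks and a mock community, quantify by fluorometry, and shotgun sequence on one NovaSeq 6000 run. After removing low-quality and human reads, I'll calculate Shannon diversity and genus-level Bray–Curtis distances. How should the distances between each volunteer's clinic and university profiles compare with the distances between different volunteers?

I'll trace what the two sets experience differently. Homogenising evens out patchiness, but it also mixes oxygen into a largely anaerobic community. The plain tubes contain nothing that stops metabolism, and nothing that selectively lyses cells. The university set therefore spends four extra hours alive, cooling and partly aerated.

Could that reshape the profile? Some strict anaerobes will lose viability, but sequencing counts their DNA whether or not they could still grow, and little should disappear that quickly. Facultative organisms such as Escherichia could multiply, although dense stool at room temperature probably allows only a doubling or two. As a rough example, a genus rising from 0.5% to 2% adds only about 0.015 to Bray–Curtis distance. To rival differences between people, something like a third or more of the community's relative abundance would have to change hands, which is implausible in four hours.

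I also wonder about selective recovery. Freezing and thawing can rupture fragile cells, but the portions go into extraction without a wash, so released DNA stays with the sample. PowerSoil bead beating may underrepresent tough cells, and its inhibitor removal and column lose some DNA. Both sets get the same freeze and extraction, however, so those biases should be closely matched. Tube adsorption and reagent DNA are negligible against 200 mg of stool, and the shared sequencing run and read filtering give neither set special treatment.

I expect each volunteer's clinic and university profiles to be much closer to each other than to anyone else's. Rough genus-level distances would be 0.05 to 0.15 within a volunteer, near or slightly above those between duplicate extractions, against 0.3 to 0.7 between volunteers. The samples should cluster by person, with little systematic change in Shannon diversity.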